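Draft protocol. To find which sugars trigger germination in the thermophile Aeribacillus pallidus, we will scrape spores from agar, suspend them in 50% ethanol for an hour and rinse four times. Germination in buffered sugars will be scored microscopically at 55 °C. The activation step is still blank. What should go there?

Comments. Convention would insert heating, which can erase a delicate activity without visibly changing the material. Mosquitoes readily drink meals made with heated plasma, for example, yet their resident Wolbachia bacteria lack the rise in transcripts that unheated meals produce. Here, boiling might leave normal-looking spores unable to respond, so that you overlook real germinants.

In Geobacillus and Parageobacillus, ethanol or heat alone activates spores, but ethanol followed by heat nearly abolishes germination in sugars. Your genus may differ, so check:

1. Split three independent crops into untreated, ethanol-only, heat-only (100 °C, 30 minutes) and ethanol-then-heat portions.
2. Score 100–150 spores at zero and four hours, with and without 100 mM glucose.
3. Adopt a single treatment that responds. If that is ethanol, add no heating.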